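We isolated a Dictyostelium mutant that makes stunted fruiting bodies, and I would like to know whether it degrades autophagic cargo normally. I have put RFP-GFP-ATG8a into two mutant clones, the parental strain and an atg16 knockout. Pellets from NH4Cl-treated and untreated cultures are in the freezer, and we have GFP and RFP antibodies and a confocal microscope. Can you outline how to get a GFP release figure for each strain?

Build the analysis around released RFP-GFP, at about 54 kDa. With NH4Cl, the reporter can lose its ATG8a portion without the fluorophores ever appearing separately. If you pass over that band as an intermediate and quantify free GFP, even the parent may score nothing, and any defect will be invisible.

1. Work out the expected masses from your plasmid, linkers included, and blot everything between 20 and 100 kDa.
2. Use both antibodies. Each should recognize the intact reporter near 70 kDa and the released pair.
3. Check that the pair is depleted in the treated atg16 knockout, although some may remain. This check matters because the pattern has not been established across constructs.
4. From background-corrected anti-GFP intensities, calculate pair / (pair + intact reporter). Lower values in both treated clones than in the treated parent support impaired degradation.
5. Examine 27 kDa. A blank there is acceptable, while an autophagy-dependent band belongs in both numerator and denominator.
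6. Image freshly treated cells and calculate red-only puncta / (red-only + yellow puncta). Expect agreement with the blot in direction, though the magnitude may differ.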